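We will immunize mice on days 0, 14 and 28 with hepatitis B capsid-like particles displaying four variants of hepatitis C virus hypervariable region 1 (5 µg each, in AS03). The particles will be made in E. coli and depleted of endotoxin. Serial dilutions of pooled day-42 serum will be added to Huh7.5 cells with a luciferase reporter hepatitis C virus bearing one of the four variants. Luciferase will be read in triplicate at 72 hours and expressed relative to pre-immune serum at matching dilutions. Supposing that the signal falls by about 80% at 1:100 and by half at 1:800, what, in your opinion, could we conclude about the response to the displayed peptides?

A fall in luciferase means that less viral infection or replication occurred, so the question is whether anything other than anti-peptide antibody could produce it. Mouse serum can affect hepatitis C virus entry nonspecifically, particularly at high concentration. However, pre-immune serum at matching dilutions accounts for ordinary serum components. Provided that both pools are handled alike, age or storage differences are unlikely to halve infection at 1:800, where mouse serum makes up only 0.125% of the medium.

Immunization also introduces changes that pre-immune serum cannot match, including adjuvant-induced cytokines and abundant antibodies to the carrier. To explain the result, these would have to remain strongly antiviral after several hundredfold dilution. The innate response to AS03 subsides within days, whereas this bleed comes two weeks after the last dose. Antibodies to hepatitis B core or residual E. coli proteins have no expected target on the virus or the Huh7.5 cells. Serum from mice given carrier and AS03 would confirm this, but would probably show little inhibition.

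The displayed peptides, by contrast, offer a direct explanation. Hypervariable region 1 is an exposed part of E2 involved in entry, and antibodies against it readily neutralize virus bearing the matching sequence. Inhibition that declines gradually with dilution fits such a polyclonal response.

The reasonable conclusion is that the displayed peptides elicited antibodies that recognize the native region on the virus and neutralize the matched variant, with a pooled 50% titre of about 1:800. This does not establish that all four variants were immunogenic, that every mouse responded, or that unrelated variants would be neutralized. Those claims would require individual sera and additional reporter viruses, while competition with the matching peptide would directly confirm specificity.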